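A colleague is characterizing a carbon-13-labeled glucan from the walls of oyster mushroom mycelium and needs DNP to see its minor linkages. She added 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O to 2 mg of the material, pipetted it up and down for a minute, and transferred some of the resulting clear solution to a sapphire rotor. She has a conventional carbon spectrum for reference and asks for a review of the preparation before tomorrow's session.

The preparation is suitable, and she can go ahead.

Brief mixing is a concern when the sample is intact mycelium. There the radical apparently cannot get close enough to the dense, partly hydrophobic wall, and enhancement can be absent unless the material is ground in the radical solution for 10–15 minutes. Her glucan, however, went into the rotor as a clear solution. Its chains already share a liquid with the AMUPol, and no assembled wall stands between them. Grinding would only leave some of a small sample on the mortar.

She should finish in the ordinary way.

1. Confirm that the solvent was 60:30:10 d8-glycerol/D2O/H2O by volume. This mixture forms a glass on cooling, which keeps the radical evenly distributed.
2. Close the rotor, cool it to about 100 K, and establish stable spinning.
3. Record two carbon cross-polarization spectra that differ only in whether the microwaves are on.
4. Calculate ε = I(on)/I(off) from the anomeric signals near 99–105 ppm, using her reference spectrum to locate them. Glycerol overlaps several other sugar carbons, so those are less reliable for this purpose.
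5. Vary the polarization delay and fit the growth of the same signals to obtain the buildup time. A recycle delay of about 1.3 times that value gives the best sensitivity per unit time for a single-exponential buildup.
6. Choose the scan count for the linkage experiments from the measured signal-to-noise ratio, remembering that doubling that ratio takes four times as many scans.

If neither glucan nor solvent is enhanced, she should examine the radical stock and the microwave delivery. If both are well enhanced, she can start the long acquisitions on this rotor as it stands.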